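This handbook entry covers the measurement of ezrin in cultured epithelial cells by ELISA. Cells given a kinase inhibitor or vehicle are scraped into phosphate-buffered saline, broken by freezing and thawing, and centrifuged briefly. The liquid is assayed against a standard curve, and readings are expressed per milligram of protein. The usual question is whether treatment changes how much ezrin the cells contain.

Complete these steps before reporting a change in amount. Without detergent, the spin can remove much of the membrane-bound ezrin, so a treatment that moves it can mimic a twofold loss or gain. Standard curves and replicate wells cannot reveal this.

1. Lyse matched cultures directly in SDS buffer without clearing, because only the whole sample measures abundance. Use a western blot unless the ELISA is validated for such samples.
2. Prepare the usual homogenate, save some input, and spin at a recorded g-force. Check that breakage is comparable, since intact cells also sediment.
3. Resuspend the pellet to the supernatant's volume, solubilize both identically, and assay equal volumes. Matching protein masses would distort the proportions.
4. Check that pellet plus supernatant, P + S, approximates the input, to detect poor recovery.
5. Calculate p = P/(P + S) for each treatment in independent preparations, because its size cannot be assumed. A changed p with a steady total indicates redistribution.

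Supernatants alone are adequate only when p is negligible or equal across treatments.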